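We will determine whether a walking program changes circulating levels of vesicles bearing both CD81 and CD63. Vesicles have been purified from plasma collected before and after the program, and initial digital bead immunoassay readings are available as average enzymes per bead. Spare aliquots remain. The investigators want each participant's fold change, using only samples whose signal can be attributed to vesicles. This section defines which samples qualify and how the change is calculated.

A reading arises whenever a captured object carries both proteins, whether it is a whole vesicle or a fragment. Tween-20 can raise such readings up to roughly threefold, probably by multiplying fragments. Requiring signal loss in Tween-20 would therefore exclude valid samples.

Eligibility will instead rest on cooled, detergent-free sonication. Pooled material will be treated for 0, 5, 10, 20 and 30 minutes, and we will fix the shortest duration giving a plateau near blank, expected to be about 20 minutes. This pilot is necessary because the approach has only narrow support. Single-protein assays will check that both antigens persist.

For every sample, equal inputs will give R = (sonicated − blank)/(untreated − blank). Samples will qualify if R falls below a cutoff set from the pilot before visit labels are revealed.

Concentrations will come from untreated aliquots read against untreated vesicle calibrators, and fold change will be the later concentration divided by the earlier. If weak samples require Tween-20 enhancement, both visits and their calibrators will receive identical treatment, so that the gain cannot mimic an exercise effect.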